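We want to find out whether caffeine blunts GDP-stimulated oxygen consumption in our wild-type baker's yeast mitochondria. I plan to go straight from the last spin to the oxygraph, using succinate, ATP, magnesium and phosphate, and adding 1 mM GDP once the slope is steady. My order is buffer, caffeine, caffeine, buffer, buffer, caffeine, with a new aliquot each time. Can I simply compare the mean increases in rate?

Add some runs beforehand. Fresh mitochondria can respond about 2.3-fold in run one, then hold near 1.25-fold for hours. Your sequence could thus show nearly 60% inhibition with no caffeine effect, and rearranging it only moves the bias.

Record an untreated GDP trace and report it alone. From 15–30 minutes later, repeat buffer runs until two consecutive increases over baseline agree within your usual error. Then run your sequence, average only those traces, and finish with a buffer check. Verify that leveling-off yourself, as the evidence covers only one strain in one laboratory.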